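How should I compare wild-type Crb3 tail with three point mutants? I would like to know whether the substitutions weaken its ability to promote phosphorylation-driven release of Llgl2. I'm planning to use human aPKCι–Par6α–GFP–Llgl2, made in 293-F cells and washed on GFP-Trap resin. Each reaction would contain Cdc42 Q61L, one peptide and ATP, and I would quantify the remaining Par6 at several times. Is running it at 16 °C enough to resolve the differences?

Cooling isn't enough. Even at that temperature, ATP removes roughly 80% of aPKC–Par6 within minutes with no peptide present, so a crippled mutant could pass for wild type.

Give the resin 10 µM ADP first, in buffer with 10 mM MgCl2 at 16 °C. Follow with 100 µM ATP, 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide. Other concentrations might serve as well, but these work. ATP alone now frees only a small fraction, whereas the wild-type reaction finishes in around 15 minutes. Include a no-peptide reaction for comparison, and report effects on dissociation, since you aren't observing nucleotide exchange.

Before using up your mutants, test mock-treated and ADP-treated resin from the same batch in ATP, with and without Cdc42 plus wild-type peptide. Blot at 2.5 and 15 minutes. You can skip ADP if the mock resin is already stable and releases with regulators. If ADP fails to slow release, titrate its concentration or loading time. If it slows release and the regulators overcome that, compare all four peptides on preloaded resin.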